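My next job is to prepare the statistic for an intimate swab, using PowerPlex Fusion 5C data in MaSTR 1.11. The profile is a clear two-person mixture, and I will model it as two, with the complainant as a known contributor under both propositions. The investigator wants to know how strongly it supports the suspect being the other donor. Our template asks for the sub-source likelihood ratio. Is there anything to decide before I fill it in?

I should enter the sub-source value as the template asks. That figure, the Simple LR, becomes misleading when a three- or four-person mixture is given one contributor too many. It then strongly includes non-contributors because it ignores contributor position, and I would need the Overall LR instead. Here the complainant fills one of two positions, leaving only one for the suspect, so Simple and Overall are identical. I will run the planned model, make the routine quality checks and report that number.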